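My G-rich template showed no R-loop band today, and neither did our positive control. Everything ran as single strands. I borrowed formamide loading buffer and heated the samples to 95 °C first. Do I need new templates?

No, your templates are almost certainly fine. Formamide and heating to 95 °C separate both DNA duplexes and RNA:DNA hybrids, so any R-loops came apart before loading. That is why the positive control also ran as single strands.

1. Use leftover reaction that hasn't been in formamide, or transcribe again. Reannealing the boiled samples won't faithfully restore the R-loops.

2. Add a native loading buffer to give about 5% glycerol, and don't heat. You can make a 6× stock from 30% glycerol in TE with a trace of bromophenol blue.

3. Use a native gel with no urea, such as 5 to 8% polyacrylamide in TBE for short templates, and keep it cool at around 80 to 100 V.

4. Load untranscribed template, the transcribed sample, an RNase H-treated portion and the positive control. An R-loop should run above the duplex and disappear with RNase H.

If the duplex returns but the positive control still doesn't shift, check that RNA was made, and try fresh NTPs and polymerase. If untranscribed template still runs as single strands, confirm that the gel has no urea, then reanneal the template before thinking about reordering.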